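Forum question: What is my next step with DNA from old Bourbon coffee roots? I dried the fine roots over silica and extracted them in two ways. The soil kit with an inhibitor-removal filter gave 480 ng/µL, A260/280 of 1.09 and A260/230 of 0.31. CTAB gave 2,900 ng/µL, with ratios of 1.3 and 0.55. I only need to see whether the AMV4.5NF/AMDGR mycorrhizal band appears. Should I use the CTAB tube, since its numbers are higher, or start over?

Run a trial PCR on the kit extract before replacing anything. Dilute it 24-fold (480 divided by 20), use 2 µL per 25 µL reaction, and look for a distinct band near 300 bp with a blank no-template control. It will probably work. Ratios report ultraviolet absorbance, and the compounds left after inhibitor removal need not hinder Taq once diluted. Even if the reading is inflated, this multicopy target needs little DNA. CTAB extracts can fail despite slightly better ratios. Published evidence is thin, so run both tubes and let the gel decide.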